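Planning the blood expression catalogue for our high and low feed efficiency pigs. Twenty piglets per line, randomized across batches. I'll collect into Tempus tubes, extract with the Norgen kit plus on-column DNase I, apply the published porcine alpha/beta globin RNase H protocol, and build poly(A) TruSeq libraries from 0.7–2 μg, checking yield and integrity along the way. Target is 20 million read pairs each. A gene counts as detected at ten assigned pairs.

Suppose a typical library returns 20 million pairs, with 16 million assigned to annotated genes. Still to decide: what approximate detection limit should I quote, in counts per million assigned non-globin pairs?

The limit is ten pairs divided by the number of assigned non-globin pairs in millions. If all 16 million assigned pairs were non-globin, it would be 0.625 counts per million, so the question is how much globin survives depletion.

Tempus tubes lyse whole blood, including reticulocytes, and globin can account for roughly half or more of the messenger RNA in young pigs. The planned protocol uses oligonucleotides matched to porcine alpha and beta globin, however, and RNase H cleavage separates the transcript bodies from their poly(A) tails, so the subsequent selection leaves them behind. A residue of a few percent to around 15% is a reasonable rough expectation. That leaves about 13.6 to 15.5 million pairs and a limit of 0.65 to 0.74. Globin would have to remain at nearly 38% to push the limit to one.

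Carried-over DNase I could in principle destroy the DNA oligonucleotides and prevent depletion. On-column digestion is followed by washes that remove the enzyme, and the oligonucleotides are supplied in excess, so a failure of that size is unlikely.

The figure to quote is approximately 0.7 counts per million assigned non-globin pairs for a typical library. After sequencing, the exact value for each library follows from subtracting its alpha and beta globin pairs from the assigned total.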